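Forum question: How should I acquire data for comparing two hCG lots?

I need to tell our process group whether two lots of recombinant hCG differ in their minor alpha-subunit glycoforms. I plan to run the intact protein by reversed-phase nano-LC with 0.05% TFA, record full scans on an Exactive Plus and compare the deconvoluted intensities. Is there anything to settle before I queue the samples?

Best answer: Your TFA forms adducts that split glycoform signals. Diluting or blending it leaves them, and in-source collision-induced dissociation can fail. All Ion Fragmentation (AIF) at 10 eV cuts abundant alpha glycoforms' adduct-to-parent ratio about tenfold.

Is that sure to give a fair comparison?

No. Adducts fall, but preservation of glycoform proportions isn't established. Compare both modes against no dissociation on one sample, watching for sialic acid loss. Run both lots in whichever helps most without shifting the pattern. If adducts still interfere and you can spare resolution, keep AIF and replace TFA with 0.05% difluoroacetic acid.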